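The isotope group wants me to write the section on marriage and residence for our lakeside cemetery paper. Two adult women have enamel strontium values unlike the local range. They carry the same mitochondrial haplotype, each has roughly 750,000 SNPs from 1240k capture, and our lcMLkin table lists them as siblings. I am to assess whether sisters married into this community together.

My whole argument would rest on their belonging to one generation. A mother arriving with her daughter would tell a different story, and lcMLkin's estimate of unshared genome, k0, can run high enough to give that pair a sibling label. Good coverage doesn't exclude this, so I need to see where they share DNA before writing.

First I'll impute them individually in GLIMPSE and plot ancIBD segment number against summed length, keeping segments over 12 cM. Near-complete sharing in a few long tracts would indicate mother and daughter. Sisters should have more tracts, totalling about three quarters of the autosomes.

Next I'll trace pseudo-haploid mismatch along each chromosome, merging 1 Mb bins until the standard error is well under a quarter of our unrelated rate, b. A steady 0.75b supports motherhood, while extended steps among b, 0.75b and 0.5b support sisterhood. Secure pairs with similar coverage will be my controls.

If the two tests agree, I'll follow them, using other relatives to identify any mother. Otherwise, my section will describe two nonlocal first-degree relatives and make no claim about sisters marrying in.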